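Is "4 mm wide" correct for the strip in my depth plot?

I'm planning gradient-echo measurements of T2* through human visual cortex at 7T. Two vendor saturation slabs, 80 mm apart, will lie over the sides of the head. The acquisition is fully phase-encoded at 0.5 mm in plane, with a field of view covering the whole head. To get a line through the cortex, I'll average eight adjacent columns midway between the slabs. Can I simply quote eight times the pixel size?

Data like yours arise from encoding position in both in-plane directions. The readout locates signal along the strip, phase encoding locates it across the strip, and you choose which columns to average after reconstruction.

Width becomes a problem in human 7T line scanning when phase encoding is switched off and two vendor slabs alone define the line. They leave a line wider than their nominal gap, and whatever survives across the slice is summed into it. In that experiment, you have to set the slabs by measured width and centre signal.

You are keeping phase encoding on over the whole head. Any signal the slabs fail to remove is reconstructed at its own position, whatever the reason it survived, and does not collapse into your eight columns. The slabs play no part in setting your strip's boundaries.

So yes, eight columns at 0.5 mm make 4 mm. Average them as planned and describe the result as a 4 mm wide strip from an image with 0.5 mm in-plane resolution.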